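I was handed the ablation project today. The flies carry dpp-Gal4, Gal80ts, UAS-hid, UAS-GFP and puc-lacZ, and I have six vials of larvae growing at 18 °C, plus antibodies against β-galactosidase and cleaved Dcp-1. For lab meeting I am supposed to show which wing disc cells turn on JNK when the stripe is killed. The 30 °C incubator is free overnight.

An overnight shift is convenient, but could I still see a response in the dying cells? They lose the reporter late in apoptosis, so I might wrongly credit everything to survivors. I can't just pulse briefly and dissect either, because lacZ lags caspase by hours.

I'll accept a smaller wound, then. The larvae go to 30 °C at 07:00, return to 18 °C at 13:00, and get dissected at 19:00. I expect that to label both dying and living cells. I also need a batch fixed at 13:00 and controls without hid that undergo both shifts.

Six hours of each is only a rough guide from ptc-Gal4. Since my driver differs, I'll add recoveries of 12 and 24 h. If I get caspase without a reporter increase, I'll wait longer first. If I get heavy death with only survivors labeled, I'll reduce the pulse.

I'll score GFP separately from Dcp-1. A living, lacZ-positive cell within the stripe could be answering its own Hid, so I won't claim that its neighbors signaled to it.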